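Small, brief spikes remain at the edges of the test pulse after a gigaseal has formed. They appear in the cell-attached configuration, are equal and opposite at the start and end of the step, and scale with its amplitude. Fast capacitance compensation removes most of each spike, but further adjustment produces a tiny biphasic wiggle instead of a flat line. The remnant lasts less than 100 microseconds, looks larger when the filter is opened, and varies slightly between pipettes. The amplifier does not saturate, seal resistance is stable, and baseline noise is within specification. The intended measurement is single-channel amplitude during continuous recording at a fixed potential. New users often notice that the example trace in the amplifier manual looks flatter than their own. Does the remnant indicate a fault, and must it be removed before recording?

No, the remnant is not a fault, and it need not be removed before recording. It is the small part of the pipette capacitance transient that the compensation circuit cannot match, because the glass and holder do not behave as one ideal capacitor. The biphasic wiggle means the adjustment has reached its practical limit, and opening the filter simply reveals more of a fast signal. The manual's trace may have been made with a model cell or heavier filtering.

Capacitive current flows only when the voltage changes, so it will not affect single-channel amplitudes at a fixed potential.

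1. Set the fast compensation magnitude and time constant for the smallest remnant, then leave them.
2. Switch off the test pulse and set the holding potential.
3. Start with filtering at 1 to 2 kHz and sampling at 10 to 20 kHz, raising both if openings are brief and noise allows.
4. Once the baseline settles, record, and measure amplitudes only from openings long enough to reach a flat level.

If later experiments use voltage steps, average sweeps with no openings and subtract that average to remove the remnant. A shallow bath and Sylgard-coated pipettes reduce both capacitance and noise, which helps with very small channels, but the present setup is ready to use.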